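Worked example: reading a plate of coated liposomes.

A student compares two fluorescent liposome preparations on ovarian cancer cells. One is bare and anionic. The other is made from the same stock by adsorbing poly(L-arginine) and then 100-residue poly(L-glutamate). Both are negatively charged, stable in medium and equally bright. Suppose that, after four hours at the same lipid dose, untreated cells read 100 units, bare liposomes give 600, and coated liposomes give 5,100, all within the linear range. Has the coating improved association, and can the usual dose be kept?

Dividing 5,100 by 600 would understate the improvement, because both readings include the cells' own fluorescence. Ordinary background subtraction is all that this example needs.

There is a case in which poly(L-glutamate) upsets routine dose planning. When its chains are packed densely and tethered by one end, they can reduce association to about a tenth of the bare level, probably by forming a brush that keeps cells away. This is not true of every graft, as lipid-anchored hyaluronan can promote uptake by cells rich in CD44. The student's polymer, however, is adsorbed over a polycation. It lies in loops and flat segments, an arrangement expected to favour association. There is no end-grafted brush and no reason to budget extra lipid.

Proceed with the standard calculation.

1. Confirm that the wells had comparable cell numbers and viability, and that washed cell-free wells retained little dye.
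2. Subtract the untreated reading. The net signals are 500 for bare liposomes and 5,000 for coated ones.
3. Account for dose and particle brightness. Both are equal here, so they cancel.
4. Divide the coated net signal by the bare net signal. Relative association is 5,000/500, or 10.
5. Repeat with independent preparations on different days, keeping bare and untreated controls on each plate, and report the ratio with its variability.

The straightforward reading is correct. The coating has increased association about tenfold, and the usual dose can be kept because it gives a strong signal within the linear range.

This conclusion applies to the cells and incubation conditions used, so another cell line would need its own bare control. The measurement also combines particles on the cell surface with those inside. A claim about internalisation would require a further measurement, such as confocal imaging.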